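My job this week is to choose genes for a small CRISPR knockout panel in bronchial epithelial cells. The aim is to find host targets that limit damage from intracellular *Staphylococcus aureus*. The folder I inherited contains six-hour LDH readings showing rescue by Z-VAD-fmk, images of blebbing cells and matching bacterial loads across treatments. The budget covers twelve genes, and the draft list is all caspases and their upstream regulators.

I should hold the full order until a pilot shows that caspases are needed. The list rests on Z-VAD-fmk, which also inhibits the bacterium's staphopain A. That protease itself drives death with blebbing, and losing it leaves early bacterial loads unchanged. Most lysis at six hours can depend on it, so even partial inhibition might produce our rescue. I could spend the whole budget on the wrong pathway.

For the pilot, I'll knock out caspases 3 and 7 together and film whether caspase activation in parental cells comes before membrane rupture. A late signal won't show causation.

Alongside that, I'll run drug and vehicle against wild-type, staphopain A-deficient and complemented bacteria. After subtracting matched uninfected readings, I'll calculate protection as 1 − (drug LDH / vehicle LDH). The mutant kills later, so I'll sample to ten hours or beyond. Rescue there implies another target, while no rescue leaves both direct inhibition and downstream caspases possible.

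Inhibition is established only with purified enzyme, so caspases may still matter. If the knockout protects, the panel is justified.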